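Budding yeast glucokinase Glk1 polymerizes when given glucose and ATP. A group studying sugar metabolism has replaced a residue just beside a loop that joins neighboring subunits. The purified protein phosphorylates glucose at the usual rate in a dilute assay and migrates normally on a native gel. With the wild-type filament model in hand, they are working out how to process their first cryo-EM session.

The customary choice is to reuse filament tracing because the biochemistry looks normal, but neither assay required a filament. Free Glk1 is active, and a band reports only what persists during electrophoresis. Long polymers need many consecutive contacts to hold, so modest weakening can leave mostly free subunits in ice without changing either readout.

It follows that position is the better guide. Treat the residue as part of the interface if it reorients on assembly or supports the loop's backbone contacts. Next measure ΔTm, the variant's melting temperature minus that of wild type. A negative value adds concern, although it may just reflect a looser fold.

For an interface residue, start with subunit-sized blobs, a box 1.5–2 times the subunit's length and no helical symmetry. Pick pairs separately. Such small particles are easily overlooked, so mass photometry is a useful check. Trace only if micrographs or reference-free classes reveal polymers.

This reasoning has little direct imaging support, so freeze wild type at identical protein, glucose and ATP concentrations for comparison.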